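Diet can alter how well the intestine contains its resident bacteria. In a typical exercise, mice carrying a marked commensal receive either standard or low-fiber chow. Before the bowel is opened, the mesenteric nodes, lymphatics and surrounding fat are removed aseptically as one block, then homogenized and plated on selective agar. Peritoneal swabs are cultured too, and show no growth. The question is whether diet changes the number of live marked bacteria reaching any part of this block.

The colony counts can be compared directly. In interpreting a node culture, first ask whether the claim concerns a smaller region than the one that was ground up. Trouble arises when growth is said to demonstrate entry into B-cell or T-cell zones, since organisms caught in the capsule or neighboring lymphatics form colonies just as well. In that case, whole stained sections must be scored to establish location.

In this exercise, the region of interest is the whole block. A living bacterium in a mesenteric lymphatic has left the intestine and belongs in the total as much as one deep within a node. Assigning additional mice to microscopy would not improve the answer.

Proceed with the usual analysis. Correct each count for dilution and for the share of homogenate plated, and express it as colony-forming units per block. State the detection limit, retain the animals with negative cultures, and compare diets with the mouse as the experimental unit. Describe the outcome as recovery of viable bacteria from mesenteric nodes and associated tissue on the day sampled.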